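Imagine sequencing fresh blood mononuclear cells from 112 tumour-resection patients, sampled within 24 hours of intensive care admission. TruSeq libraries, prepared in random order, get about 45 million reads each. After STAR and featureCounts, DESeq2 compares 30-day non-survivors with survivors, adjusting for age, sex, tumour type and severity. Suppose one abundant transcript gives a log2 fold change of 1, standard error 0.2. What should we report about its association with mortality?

Your cells leave a circulation shaped by surgery and critical illness, then spend perhaps an hour or two in a tube, a density gradient and washes. They remain alive and can induce stress genes until lysis. To create this result, though, handling would have to differ enough between future survivors and non-survivors to double a transcript. That is unlikely with fresh preparations made before the outcome is known, where variable waits mostly add noise.

After lysis, the RNA could encounter differences in batch, depth or alignment. Random preparation order makes a batch effect unlikely to track mortality, and DESeq2 normalises for depth. An abundant transcript has little counting error at 45 million reads, and both groups pass through the same aligner. A residual twofold bias is implausible.

The mixture of cells also matters. A transcript could double because each cell makes more or because the cells expressing it are more common. Either would be a real association in these samples, so this only limits claims about mechanism.

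I would report approximately twofold higher expression in non-survivors' mononuclear cells, adjusted for age, sex, tumour type and severity, with a 95% confidence interval of about 1.5 to 2.6. The Wald statistic is 5 and the unadjusted p value about 6 × 10⁻⁷, which would survive even Bonferroni correction across 20,000 genes. Give DESeq2's adjusted value alongside it. This is good evidence of an association with 30-day mortality, though it does not imply causation or a doubled risk of death.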